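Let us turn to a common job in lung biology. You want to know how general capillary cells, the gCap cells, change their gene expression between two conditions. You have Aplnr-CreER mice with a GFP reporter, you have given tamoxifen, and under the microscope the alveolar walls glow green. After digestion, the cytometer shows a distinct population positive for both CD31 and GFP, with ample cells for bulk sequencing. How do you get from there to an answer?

First, ask whether some arterial or venous cells in that tube could change your conclusion, because this driver labels them too. Think of about one labeled cell in twenty-five in tissue, remembering that microscopy can miss the finest vessels and that sort purity has not been measured. When their share differs between conditions, their genes appear regulated. And Gpihbp1 will not warn you, because labeled venules also make it.

If a profile of gCap-enriched cells answers your question, collect live CD31⁺ GFP⁺ singlets lacking CD45, EpCAM and Ter119, and name them accordingly.

If you need more, try removing CD157⁺ cells and keeping Kit-high ones. I say "try" because you must validate those gates. Set them with fluorescence-minus-one controls, then compare the starting, kept and discarded cells. You want Aplnr retained while Gja5, Slc6a2 and Amigo2, which you never sorted on, fall away. Tighten until they stop falling or cells become scarce.

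Finally, take care with old or injured lungs. Age can raise Slc6a2 in true gCap cells, and injury can push them out of your Kit gate.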